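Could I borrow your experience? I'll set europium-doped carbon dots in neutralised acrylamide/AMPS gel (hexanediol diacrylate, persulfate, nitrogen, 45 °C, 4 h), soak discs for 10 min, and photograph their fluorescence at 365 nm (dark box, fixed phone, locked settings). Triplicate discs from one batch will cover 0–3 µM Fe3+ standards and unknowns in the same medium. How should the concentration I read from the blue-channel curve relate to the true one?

It should match the true concentration, within the scatter of your discs and calibration, for unknowns in the responsive part of your 0–3 µM range.

My first thought is whether persulfate radicals might dim the dots or shift their colour while the gel sets. They could, but that happens before any disc meets iron, and standards and unknowns come from the same batch. Any change in brightness or sensitivity is therefore already built into the curve. To bias the answer, it would have to affect the unknowns' discs differently, and nothing here does that. Severe dimming would cost precision, which you'd see as a shallow, noisy curve.

The same reasoning covers the soak. Ten minutes needn't reach equilibrium, because matching discs in the same medium take up iron alike over the same time. Your dark box and locked settings keep the photographs comparable.

So plot mean blue intensity against concentration, expect it to fall as iron rises, and read the unknowns straight off, with no correction for the gel.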